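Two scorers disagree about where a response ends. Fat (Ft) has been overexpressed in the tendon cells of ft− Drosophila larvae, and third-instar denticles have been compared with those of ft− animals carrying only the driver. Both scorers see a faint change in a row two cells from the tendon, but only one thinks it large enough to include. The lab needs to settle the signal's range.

Rescoring these slides cannot settle it, because even a reproducible distant change may arise without signalling. Measure that contribution by removing Fat's partner, Dachsous. Prepare ds− larvae with the same driver and Fat construct, plus ds− larvae with the driver only. Do not reuse the ft− baseline, as the mutants have different patterns. For every row, take the construct-induced change in ft− animals minus that in ds− animals. Include the disputed row only if this difference follows the expected direction, its confidence interval excludes zero, and the intervening row responds.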